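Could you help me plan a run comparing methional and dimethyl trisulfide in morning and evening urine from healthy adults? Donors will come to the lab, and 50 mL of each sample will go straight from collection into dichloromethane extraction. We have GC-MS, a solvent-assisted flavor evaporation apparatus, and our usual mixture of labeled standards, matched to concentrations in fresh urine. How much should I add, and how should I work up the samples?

Use your usual mixture at its usual amount, matched to the concentration you expect in fresh urine. These two compounds call for larger spikes when urine is incubated overnight with Helix pomatia glucuronidase/sulfatase, which typically lifts them some ten- to fifteenfold. Your samples go directly into extraction, so fresh concentrations are the right basis.

1. Prepare calibration solutions for each compound and its labeled standard, covering analyte-to-standard ratios from 1:5 to 5:1. Plot the peak-area ratio against the known amount ratio.

2. Calculate each spike as expected fresh concentration × 50 mL. This places a typical sample near 1:1, with fivefold room in either direction.

3. Measure out 50 mL of urine and add the standards. They go in before extraction so that they share the analytes' losses through the rest of the workup.

4. Add 25 mL of dichloromethane and stir for 30 minutes.

5. Isolate the volatiles by solvent-assisted flavor evaporation at 50 °C, which leaves the nonvolatile material behind.

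6. Separate the organic layer of the distillate, re-extract the aqueous layer with dichloromethane, and combine the organic portions.

7. Dry the extract, concentrate it to 100–200 µL and analyze it by GC-MS.

8. Convert each peak-area ratio to an amount ratio with your calibration. The urinary concentration is then amount ratio × amount of standard added ÷ 50 mL.

Handle morning and evening samples identically, using the same standard mixture for both. Report the values as free methional and dimethyl trisulfide in fresh urine, and compare the two collection times within each donor.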